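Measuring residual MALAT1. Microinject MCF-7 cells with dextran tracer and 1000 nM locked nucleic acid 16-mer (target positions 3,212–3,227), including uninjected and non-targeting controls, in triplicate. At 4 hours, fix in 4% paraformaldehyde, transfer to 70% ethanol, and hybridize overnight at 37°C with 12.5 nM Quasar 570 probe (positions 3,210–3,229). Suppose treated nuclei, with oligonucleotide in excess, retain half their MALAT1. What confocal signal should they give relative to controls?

The 16-mer's site lies entirely within the probe's, leaving only four probe bases free to pair. Excess oligonucleotide can occupy surviving transcripts before or after fixation, and an LNA duplex is too stable for ethanol or overnight incubation with 12.5 nM probe at 37°C to clear reliably. Neither control suffers this blocking. Treated nuclei should therefore give well under half the control signal, possibly near background, despite retaining half their MALAT1, and knockdown would be overestimated. Replace the probe with a tiled set that avoids positions 3,212–3,227. The background-subtracted signal should then be about 50% of controls.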